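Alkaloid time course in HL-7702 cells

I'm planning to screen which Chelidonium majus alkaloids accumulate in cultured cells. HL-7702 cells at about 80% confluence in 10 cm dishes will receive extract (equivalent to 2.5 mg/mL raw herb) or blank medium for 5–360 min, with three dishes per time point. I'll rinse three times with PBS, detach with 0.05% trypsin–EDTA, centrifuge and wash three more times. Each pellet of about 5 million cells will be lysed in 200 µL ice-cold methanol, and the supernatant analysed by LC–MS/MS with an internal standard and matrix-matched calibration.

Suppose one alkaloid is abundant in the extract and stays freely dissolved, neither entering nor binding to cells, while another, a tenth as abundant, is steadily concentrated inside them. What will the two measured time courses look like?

Let's imagine we get the wrong curves despite clean blanks and good calibration. Those checks cover the analysis, but they cannot see what happens between removing the medium and adding methanol.

One possibility is that leftover medium gets counted as cell contents. Five million cells occupy roughly 10 µL. For the tenfold more abundant alkaloid to match the other, even before any concentration inside cells, we would need about 1 µL of original medium in the pellet. If we leave roughly 200 µL on the dish and each wash dilutes it only tenfold, six washes leave the equivalent of 0.0002 µL. That is thousands of times too little. Detachment and resuspension also open up the spaces between cells, and this alkaloid does not bind, so we can dismiss carryover.

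The opposite possibility is that accumulated alkaloid escapes during trypsinisation and washing, which an internal standard added afterwards cannot correct. Some loss is plausible, especially for a permeable weak base. However, consistent handling should remove a broadly similar fraction at each time point, lowering the curve while preserving its rise. To erase the contrast, loss would have to be nearly complete, which is unlikely for a compound that the cells steadily concentrate over hours, measured by sensitive LC–MS/MS. Cold, quick washes and a short, fixed trypsin step will limit it.

So we should see the abundant, excluded alkaloid stay flat at around blank level, probably below quantification, from 5 to 360 minutes. The scarcer alkaloid should climb well above it, levelling off only if it approaches steady state. Its measured amounts may somewhat understate what the cells held before harvest, but the screen should correctly identify it as the one that accumulates.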